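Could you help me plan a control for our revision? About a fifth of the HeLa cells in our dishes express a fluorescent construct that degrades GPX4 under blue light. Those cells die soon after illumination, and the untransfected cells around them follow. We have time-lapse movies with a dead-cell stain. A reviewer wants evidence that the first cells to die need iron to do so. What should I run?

Use a chelator that enters cells: 100 µM 2,2′-bipyridyl, diluted 1:1000 from 100 mM in DMSO. The customary choice, deferoxamine, crosses membranes poorly. With a trigger this fast, it can save the neighbors while the expressing cells still die, even after hours of pretreatment.

Add bipyridyl before the light, trying a 30–60 minute lead, and leave it in. Compare it with 0.1% DMSO, and include unlit bipyridyl wells to check toxicity. Mark expressing cells beforehand, because their tag is degraded too. Plot percent death over time separately for them and their neighbors, then compare areas under the curves. Protection of the expressing cells is the evidence your reviewer wants.

Since bipyridyl also binds other metals, corroborate with 3–5 µM ferrostatin-1 added before illumination. Confirm that GPX4 still disappears under chelation, and measure phototoxicity with a construct lacking the degron.

Evidence for this chelator difference is narrow and other labs' results are mixed, so check it with a separate 100 µM deferoxamine condition.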